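Can an enzyme cut its substrate and leave no trace? In gels cast with bacterial walls, a wall-cutting enzyme makes a clear band only when material washes away. Weak enzymes can go unseen, probably because the crosslinked mesh survives a few cuts. Whenever detection demands more than the activity itself, modest activity can pass for none.

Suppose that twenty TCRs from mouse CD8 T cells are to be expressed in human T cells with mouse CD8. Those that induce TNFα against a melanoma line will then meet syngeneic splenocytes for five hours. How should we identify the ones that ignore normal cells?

Here too a negative will decide the matter, and a demanding signal yields false negatives. Recognition corresponds to cutting, and cytokine production to clearing the gel. Splenocytes probably present too little antigen to drive much cytokine, so reusing the tumor assay could pass a self-reactive TCR. The gel can be improved by weakening its substrate, but our targets must stay normal, so we change the readout.

TNFα can barely exceed background on splenocytes while the degranulation marker CD107a is clearly positive. Add anti-CD107a when coculture begins, add brefeldin A and monensin after one hour, and stain for TNFα at five hours. Count a reproducible CD107a response alone as self-reactivity, and provisionally clear a TCR only when both markers are negative and the controls work.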